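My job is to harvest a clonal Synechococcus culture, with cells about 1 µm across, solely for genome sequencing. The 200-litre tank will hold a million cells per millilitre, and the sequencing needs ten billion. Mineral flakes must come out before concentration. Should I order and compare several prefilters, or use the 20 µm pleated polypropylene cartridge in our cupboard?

Pumping may disturb gene expression, but that won't change a genome sequence.

What catches my eye is the clearing step, since target can disappear with debris. Spinning debris out of worm homogenates also removes membrane-bound protein, which can then look depleted. My cartridge may well do something comparable: at 20 µm, recovery of these cells can drop to about 55–65%, probably because fibres catch them. If I needed abundance or maximum yield, I'd start at 35 µm and choose by measured recovery.

To mislead me, though, the loss must leave too few cells or change what they represent. The tank will hold 200 billion, so even losing half leaves ten times my requirement. They are one clone, so those that pass carry the same genome as those that stay. I'll use the cartridge from the cupboard, concentrate the cells and extract the DNA.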